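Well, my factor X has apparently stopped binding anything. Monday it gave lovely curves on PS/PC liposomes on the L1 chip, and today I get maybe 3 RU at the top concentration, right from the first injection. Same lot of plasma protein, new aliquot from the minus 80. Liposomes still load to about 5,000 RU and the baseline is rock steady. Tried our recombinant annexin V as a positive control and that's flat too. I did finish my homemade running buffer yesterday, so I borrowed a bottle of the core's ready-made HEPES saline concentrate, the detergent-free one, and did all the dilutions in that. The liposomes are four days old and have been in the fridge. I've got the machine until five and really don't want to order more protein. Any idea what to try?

Your borrowed buffer almost certainly has no calcium. Factor X and annexin V both need it to bind PS, and standard HEPES saline concentrates omit it, so your protein is probably fine.

1. Check the label for EDTA. If there is none, add CaCl2 to the diluted buffer to match Monday's recipe, typically 2 to 5 mM. If it contains EDTA, make fresh 20 mM HEPES, 150 mM NaCl, pH 7.4, with calcium.

2. Filter, prime twice and let the liposome surface settle for about ten minutes.

3. Remake both proteins' dilutions and your blanks in that same buffer.

4. Inject a factor X concentration that worked on Monday. If binding returns, run your series. A short pulse of 5 to 10 mM EDTA should strip the protein and leave the liposomes, confirming calcium dependence and serving as regeneration.

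Save annexin V for last, since any left bound will mask PS. If both are still flat with calcium, check that the concentrate was diluted to 1×, then make fresh liposomes, making sure the PS goes in. Four days in the fridge is normally fine, so I'd expect you to have curves again within the hour.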